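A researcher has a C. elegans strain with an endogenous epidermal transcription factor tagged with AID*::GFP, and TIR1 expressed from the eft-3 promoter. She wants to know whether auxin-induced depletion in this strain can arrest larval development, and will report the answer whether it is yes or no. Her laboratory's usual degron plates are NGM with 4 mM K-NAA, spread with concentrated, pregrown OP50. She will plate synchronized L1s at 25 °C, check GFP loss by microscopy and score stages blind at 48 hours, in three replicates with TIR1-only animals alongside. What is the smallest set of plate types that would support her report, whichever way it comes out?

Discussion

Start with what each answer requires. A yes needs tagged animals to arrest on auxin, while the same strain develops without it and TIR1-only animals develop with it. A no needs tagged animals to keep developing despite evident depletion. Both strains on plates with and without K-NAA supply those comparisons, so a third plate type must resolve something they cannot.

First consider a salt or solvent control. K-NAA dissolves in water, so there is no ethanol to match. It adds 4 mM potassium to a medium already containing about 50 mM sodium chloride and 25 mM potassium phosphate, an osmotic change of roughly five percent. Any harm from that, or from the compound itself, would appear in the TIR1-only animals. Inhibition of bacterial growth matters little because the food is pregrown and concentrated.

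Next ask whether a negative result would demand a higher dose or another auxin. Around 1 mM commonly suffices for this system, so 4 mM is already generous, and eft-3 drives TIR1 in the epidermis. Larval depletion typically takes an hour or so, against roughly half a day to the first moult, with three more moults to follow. Still, her no would cover auxin-induced depletion generally, and GFP loss on one compound cannot show what larvae do on another. Whether auxins differ in this way can't be reasoned out. Experiments have found, on limited evidence, that some targets arrest on IAA yet keep developing on K-NAA, despite apparently good depletion. The cause is unknown, labs disagree, and neither auxin is consistently better.

She should therefore use four plate types: 4 mM K-NAA, plain NGM, 4 mM IAA, and NGM with ethanol matched to what the IAA stock adds, with both strains on each. Arrest confined to treated, tagged animals on either auxin supports yes. A no needs continued development, with GFP loss, on both.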